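A comparison loses whatever its two sides have in common, including the very effect you hope to find. I'd like you to have two examples in mind before you order animals.

Horse skin is often shaved and scrubbed before test injections. That alone can leave microscopic ulcers for days, even where the surface looks healthy. Saline sites are therefore injured too, and an irritating formulation may look no worse.

In calcium imaging, neurons made sensitive by a pretreatment can react when plain buffer is pipetted on. Use those reactions to define noise, and you discard real responses to the test drug. Each control has quietly become a treatment.

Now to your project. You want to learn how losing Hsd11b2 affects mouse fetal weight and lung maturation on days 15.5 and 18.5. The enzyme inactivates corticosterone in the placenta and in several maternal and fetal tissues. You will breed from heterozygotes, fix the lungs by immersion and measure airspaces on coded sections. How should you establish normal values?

The nearest candidates, wild-type littermates, are exposed to whatever the mutation does to the pregnancy, so a litter-wide change would be written off as background. They resemble the saline sites, with a carrier mother and mutant neighbours in place of the scrubbing. You could underestimate the gene's importance.

With Dio3, another gene governing fetal hormone exposure, wild-type littermates can be delayed or malformed, though the hormonal explanation is unproven. For your gene, that is grounds for checking.

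You can't make an intercross gentler, but you can have the equivalent of untouched skin. Run concurrent wild-type × wild-type matings for both ages, matching colony, age and parity. Compare nulls with littermates, then compare the two wild-type groups, taking the dam as the replicate. Unless those groups agree closely, report both baselines.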